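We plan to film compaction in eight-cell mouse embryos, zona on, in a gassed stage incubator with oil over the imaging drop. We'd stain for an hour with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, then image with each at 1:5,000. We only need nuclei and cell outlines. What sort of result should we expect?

Evaporation is the common worry in long movies, and your oil takes care of that.

Staining through an outer coat does catch my eye, because being porous doesn't make a layer irrelevant to labeling. In mouse zygotes, these same dyes reportedly give much stronger signal after the zona is dissolved with acid Tyrode's, for reasons nobody has established.

That advice is specific to the one-cell stage, however, and your embryos have eight cells. Later cleavage stages can be labeled with exactly the time and dilutions you propose, in a method that describes no zona removal.

Expect usable nuclei and outlines. Keep the zona, stain for your hour, move to 1:5,000 and set exposure on those embryos as you normally would.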